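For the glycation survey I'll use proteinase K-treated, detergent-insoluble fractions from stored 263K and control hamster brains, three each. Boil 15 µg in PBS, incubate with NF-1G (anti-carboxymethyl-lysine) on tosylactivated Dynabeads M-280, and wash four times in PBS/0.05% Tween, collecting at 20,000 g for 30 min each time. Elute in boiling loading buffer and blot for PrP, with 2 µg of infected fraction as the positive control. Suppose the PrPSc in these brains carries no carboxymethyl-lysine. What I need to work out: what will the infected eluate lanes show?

Let's track where PrP goes when the antibody has nothing on it to recognise. We start with aggregates selected because they are insoluble and sediment. Boiling in PBS without a denaturant won't dissolve them, and neither will 0.05% Tween.

We then collect the beads at 20,000 g for 30 minutes. That will also pellet a substantial share of the aggregates, bound or not, so each wash keeps them with the beads. Finally, boiling SDS loading buffer dissolves them for the gel. Even if only half survived each of four spins, we would retain about 0.9 µg of our 15 µg, comparable to the 2 µg positive control. Aggregates may also stick directly to the beads, adding to the signal, but sedimentation is enough by itself.

Would the control brains expose this background? Their normal PrP is largely detergent-soluble and is destroyed by proteinase K, so they have essentially no PrP to carry over. Their lanes will be blank regardless of antibody specificity. The positive control only shows that the blot works.

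We should therefore expect clear PrP bands in all three infected eluates, with the usual protease-resistant glycoforms from about 20 to 30 kDa, falsely suggesting glycation. To make the experiment informative, we should dissolve the aggregates in SDS or guanidine, dilute to antibody-compatible conditions, spin out remaining particles before adding beads, and collect with a magnet. We also need the same infected material on isotype-control beads, and with NF-1G blocked by carboxymethyl-lysine-modified albumin, to reveal any remaining nonspecific recovery.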